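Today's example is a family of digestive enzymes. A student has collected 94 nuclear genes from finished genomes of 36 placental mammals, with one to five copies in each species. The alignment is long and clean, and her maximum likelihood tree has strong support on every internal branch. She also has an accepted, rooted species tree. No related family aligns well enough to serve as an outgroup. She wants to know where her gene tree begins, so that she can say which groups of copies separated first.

The standard answer is to choose the root that needs the fewest duplications and losses to fit the species tree. Before we do that, recall when reconciliation misleads us. In bacteria and archaea, genes move between lineages, so the model needs transfers too. There, the customary transfer cost of 3 places roots less well than a cost of 5. With many transfers, the inferred roots slide toward the tips, and you do better with minimal ancestor deviation, which uses branch lengths. A poorly resolved gene tree also weakens reconciliation.

Now look at her organisms. These are nuclear enzyme genes of placental mammals, where horizontal transfer is negligible, and her topology is well supported. She has no transfer cost to tune, so we go ahead in the ordinary way.

First, label each gene with its species. Second, place a trial root on one branch. Third, work inward from the leaves, mapping each gene tree node to the last common ancestor of all the species beneath it. Fourth, call a node a duplication if it maps to the same place as either of its children, and a speciation otherwise.

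Fifth, count losses. For each gene tree branch, let k be the number of species tree edges between the mappings of its two ends. The branch contributes k − 1 losses if its upper node is a speciation, and k if that node is a duplication.

Sixth, add up the events using the program's usual duplication and loss weights. Repeat for every trial root, and keep the lowest total. If several branches tie, report them all.

She can then read her answer from the two clades on either side of the root, and the label on the root tells her whether a duplication or a speciation separated them.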